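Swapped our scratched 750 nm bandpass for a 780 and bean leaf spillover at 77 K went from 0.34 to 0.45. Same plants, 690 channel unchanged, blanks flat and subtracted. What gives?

Most likely the new filter increased PSII's share of your PSI channel. PSI emission peaks near 735 nm and has fallen steeply by 780, while PSII has a long, slowly declining tail, so its share is lowest near 750 and rises beyond it. That adds variable fluorescence, which the calculation counts as spillover.

A less likely candidate is poor blocking. With so little signal at 780, a small leak around 685 to 695 nm matters, and blanks won't reveal it because they contain no chlorophyll. A simple difference in filter transmission would cancel if you are using the ratio of the two Fv/Fm values.

To separate them, add a good 720 to 740 nm long-pass to the 780 and measure paired discs from one leaf with and without it. If the value drops, you have a leak, so leave the long-pass in and check that the bandpass sits square with no gaps. If it stays near 0.45, spectral overlap is the likely cause. Run a third disc with the old 750 to confirm that it still gives about 0.34.

The simplest fix is a new 750 with the original bandwidth. If you keep the 780, cross-calibrate on both control and treated leaves before combining datasets. The 750 also passes some PSII emission, so 0.34 needs an overlap correction too if you want absolute values. For that, measure Fv/Fm every 10 nm from 730 to 780, which also locates the minimum in bean. Fit that curve using the Fm spectrum and a linear PSII tail to estimate PSII's share of Fm, g. Corrected spillover is (apparent spillover − g)/(1 − g).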